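An absorbent pad lets you sample a salmon's skin mucus without scraping the fish. Ideally it gives everything back when spun. Yet gauze returns too little antibody, and medical wipes too little of another immune protein, probably because the fibres bind them.

Cellulose probably does something similar to an enzyme that rearranges sugar chains, trapping it where it can reach little substrate. Its activity looks poor until plenty of albumin is added. So a solid brought in for one job may also remove molecules from solution.

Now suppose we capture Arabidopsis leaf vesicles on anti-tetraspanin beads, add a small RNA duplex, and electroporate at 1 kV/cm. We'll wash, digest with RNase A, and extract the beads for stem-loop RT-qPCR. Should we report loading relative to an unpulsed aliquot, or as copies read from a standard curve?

Our beads are the fibres in this story, but we assay what they keep, so the error would run upward. With cultured-cell vesicles, bead-bound mimic survives cleanup well enough to conceal loading, and I'd suspect that here. Copy numbers would count it as cargo.

Choose the unpulsed comparison, then, but realise that shared background squeezes that ratio toward one. You also need to block the beads before the duplex goes in. Start with poly(A) carrier RNA at 25 µg/mL for five minutes, and check that unpulsed beads retain less. Then try 3 kV/cm alongside 0 and 1. It loads more in cultured-cell vesicles, and your blocked series should tell you whether leaf vesicles agree.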